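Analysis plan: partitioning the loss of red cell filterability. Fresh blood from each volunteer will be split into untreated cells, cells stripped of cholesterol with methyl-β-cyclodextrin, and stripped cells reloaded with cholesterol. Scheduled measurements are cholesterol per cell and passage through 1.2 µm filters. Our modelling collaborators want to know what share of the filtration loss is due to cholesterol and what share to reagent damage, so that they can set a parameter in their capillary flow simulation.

The unrescued share will not automatically be assigned to damage. Reloading can restore all the cholesterol while cholesterol-enriched rim domains remain absent and filtration stays poor, so that assignment could wrongly drive the cholesterol parameter towards zero.

**Qualifying measurement.** Live cells from every arm will be labelled with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), washed, spread identically on poly-L-lysine and imaged immediately by confocal microscopy. We will count rim and central domains per cell face and calculate rim fraction as rim domains divided by all domains.

**Decision rule.** Content, counts and rim fraction must all match the volunteer's untreated cells. Because no validated cutoff exists, tolerances will be fixed beforehand from untreated replicates.

**Estimate.** For qualifying samples, the rescued share of filterability is (reloaded − stripped)/(untreated − stripped). Samples lacking rim recovery will be reported as incompletely repleted and will supply no parameter. If their haemolysis, volume and shape are normal, they will serve to compare cholesterol amount with organization.

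**Limits.** Supporting evidence is sparse and confined to room temperature, and the model should not assume that rim domains cause deformability.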